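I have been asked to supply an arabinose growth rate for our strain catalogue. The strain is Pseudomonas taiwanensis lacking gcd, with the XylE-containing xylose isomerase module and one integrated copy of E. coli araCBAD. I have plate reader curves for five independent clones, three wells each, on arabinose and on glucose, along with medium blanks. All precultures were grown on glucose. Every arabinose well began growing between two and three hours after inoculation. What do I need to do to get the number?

First I should be sure whose growth I am measuring. With a transplanted sugar pathway, that becomes doubtful when cultures sit for a long time and then take off unevenly. A component may be harming the cells, as E. coli araE can in this background even in single copy, and the eventual curve may belong to mutants that have lost it. Labs have had mixed results with this, so it is something to check against one's own curves.

Mine all started within three hours of first meeting arabinose. A rare mutant could not take over that quickly, let alone on the same schedule in independent clones. The cassette also has no araE. I can read these curves as the behavior of the construct and fit them as usual.

1. I will subtract the medium blank from each reading and plot ln(OD) against time in hours.
2. I will choose the straight stretch that lies above the noise, within the reader's linear range, and before growth slows. The same selection rule will apply to every well.
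3. I will fit a line to that stretch and check the residuals for curvature. The slope is the growth rate, μ, and the doubling time is ln(2)/μ.
4. I will record lag separately, as the time at which the fitted line crosses the starting ln(OD).
5. I will average the three wells for each clone, then calculate the mean and standard deviation across the five clones, since those are the independent replicates.
6. I will treat the glucose curves identically to provide a reference.

The catalogue entry will give rate and lag on both sugars, with the genotype, medium, sugar concentration, and temperature. Nothing here calls for isolating mutants or rebuilding the strain, so I can send it today.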